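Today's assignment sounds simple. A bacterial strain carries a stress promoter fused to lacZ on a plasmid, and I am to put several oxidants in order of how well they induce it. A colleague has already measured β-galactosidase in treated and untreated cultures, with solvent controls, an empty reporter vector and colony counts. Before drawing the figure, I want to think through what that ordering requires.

It requires activity to track transcription equally well under every treatment, and nothing here establishes that. An oxidant can inactivate β-galactosidase and may slow its translation, so a harsh, strong inducer can appear weaker than a gentle one. The existing controls address solvent effects, background and survival. All could look perfect while the enzyme is being damaged.

My comparison should rest on quantitative RT-PCR. I will grow at least three independent cultures per condition and take RNA and extract from each flask. I will measure lacZ, the native transcript and 16S rRNA, verify that 16S holds steady, and omit reverse transcriptase from control reactions to catch plasmid DNA. Subtracting the reference Ct from the target Ct gives ΔCt. If amplification is nearly perfect, induction is 2^(ΔCt control − ΔCt treated). For the enzyme, I subtract background and divide treated by control specific activity.

Before believing that enzyme ratio, I need two checks on every agent. First, I will expose extract from untreated, LacZ-containing cells to each dose or its solvent for the full treatment time, with oxidant-only blanks. Reductant goes in only at the assay, or it could quench the agent. Treated activity over solvent activity gives retention. Second, I will treat a constitutive or operator-deleted fusion and measure both activity and lacZ mRNA. Activity dropping relative to message reveals interference in living cells.

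Any loss beyond replicate scatter disqualifies that dose. I can then retest lower or use mRNA for the entire panel. The evidence for damage is thin and comes largely from high doses, so mine may pass.

The figure will show both readouts, ordered by mRNA wherever they disagree. I will not divide by retention, since cells and extracts experience different exposures. I also cannot blame every gap on damage, because stable LacZ made before treatment compresses short-term induction too.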